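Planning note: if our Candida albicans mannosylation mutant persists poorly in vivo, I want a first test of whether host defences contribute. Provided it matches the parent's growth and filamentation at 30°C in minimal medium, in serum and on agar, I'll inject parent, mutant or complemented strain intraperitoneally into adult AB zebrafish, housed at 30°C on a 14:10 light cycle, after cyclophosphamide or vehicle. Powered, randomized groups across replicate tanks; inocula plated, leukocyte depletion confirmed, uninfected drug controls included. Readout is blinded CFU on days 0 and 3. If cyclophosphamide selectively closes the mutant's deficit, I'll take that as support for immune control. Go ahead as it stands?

Before ordering fish, I should work out whether anything besides lost immunity could make cyclophosphamide close the gap. The yeast in treated animals may encounter the drug and its metabolites, and a strain with a defective wall could respond differently from its parent. But I would expect a fragile mutant to suffer more from that exposure, widening its deficit. That could hide a rescue, but is an unlikely way to manufacture one.

The drug also injures dividing host tissues, so treated fish might offer leakier barriers or more nutrients. Intraperitoneal injection already bypasses the gut lining, though, and I am only proceeding if the mutant grows normally in minimal medium and serum at the temperature of the tanks. That leaves little reason to suspect a nutritional or thermal weakness that tissue damage would selectively relieve. A general benefit should lift the parent and complemented strain too, and my uninfected controls will reveal gross toxicity.

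Counting is another possibility, since mannosylation mutants can clump and give fewer colonies per cell. However, the same mutant suspension goes into drug and vehicle fish, and plated inocula and day 0 counts establish each strain's starting recovery. A constant undercount drops out when I compare the drug's fold effect between strains. Could the parent instead hit a ceiling and let the mutant catch up? Even then, the mutant's own burden would have to rise when leukocytes were depleted, which is the behaviour I am asking about, and the individual group counts will show whether it did.

What remains is a limit on detail. Broad depletion cannot tell me which cells are responsible, or whether the mutant is recognised more readily or simply killed more easily. My claim is only that host defences contribute, and either mechanism fits it, with complementation tying the phenotype to the gene. I am reasonably sure this design can support that modest conclusion, so I will run it as written once the growth and filamentation comparisons pass.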